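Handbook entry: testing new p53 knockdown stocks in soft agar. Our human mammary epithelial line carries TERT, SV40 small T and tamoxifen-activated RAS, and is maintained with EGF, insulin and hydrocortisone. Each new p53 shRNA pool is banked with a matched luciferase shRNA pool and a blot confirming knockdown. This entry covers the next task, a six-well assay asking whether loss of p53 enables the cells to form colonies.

Leave out EGF, insulin and hydrocortisone for the first three days in agar, with RAS induced. Supplied continuously, they can let the luciferase control grow enough to hide the knockdown effect.

1. Grow cells in complete medium without inducer, then wash in unsupplemented medium to reduce carryover.
2. Seed in 0.35% agar on a 0.6% base. Prepare both layers and the overlay with inducer and without supplements, because these diffuse between layers.
3. Restore the usual supplements in the day 3 feed, with inducer, to support outgrowth. Use equal volumes, because agar dilutes the feed.
4. Renew complete medium and inducer every two to three days to sustain growth, and count near day 21.
5. Include uninduced and continuously supplemented wells, since this timing rests on one cell system and needs local confirmation.
6. Check RAS induction and survival in deprived adherent cultures, so that empty wells can be interpreted.

Record a difference as p53-dependent colony formation after transient supplement deprivation, since stress tolerance may contribute.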